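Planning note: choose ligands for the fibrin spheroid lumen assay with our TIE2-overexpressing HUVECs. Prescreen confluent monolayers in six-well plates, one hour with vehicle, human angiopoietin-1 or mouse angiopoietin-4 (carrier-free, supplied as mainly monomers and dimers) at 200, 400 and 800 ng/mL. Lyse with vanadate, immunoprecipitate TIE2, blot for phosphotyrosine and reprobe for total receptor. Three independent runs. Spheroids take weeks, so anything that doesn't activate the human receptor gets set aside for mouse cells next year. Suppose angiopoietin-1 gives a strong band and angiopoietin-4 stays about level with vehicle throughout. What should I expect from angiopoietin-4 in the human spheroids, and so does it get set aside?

The two ligands differ in species, which is the tempting explanation for a flat lane, but they also differ in how they are assembled. Angiopoietin-1 ordinarily forms higher multimers, whereas this angiopoietin-4 is mainly monomers and dimers. TIE2 phosphorylation is very sensitive to that difference, because efficient activation generally needs a ligand of about four or more subunits to cluster the receptors. A dimer can bind perfectly well and produce almost no signal. This preparation might therefore look just as inactive on mouse cells.

I am less worried about the blot itself. A strong angiopoietin-1 band would show that the cells respond and that lysis and immunoprecipitation preserve the phosphotyrosine, while the reprobe accounts for receptor recovery. Three doses and three runs make an accidental miss unlikely. But adding more dimer does not necessarily supply the missing clustering, so the negative could be both reproducible and misleading.

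Then I have to compare the screen with the assay it is supposed to predict. On the monolayer, the ligand spends an hour in solution. In the spheroids, it spends days to weeks among fibrin and cell-deposited matrix, where retention or aggregation could present it multivalently, and where weak signalling through overexpressed TIE2 has time to affect a lumen. I cannot count on that happening, and a real species barrier remains possible. Still, the flat blot would leave me unable to predict an inactive spheroid.

Clustering the ligand artificially for another blot could show whether it can activate human TIE2, but would still leave open what the supplied material does in fibrin. Since angiopoietin-1 would be going into spheroids anyway, answering that directly costs extra wells and ligand during the same weeks, against a year's delay for a wrong exclusion.

I would keep angiopoietin-4 and include it in the first human spheroid experiment beside vehicle and angiopoietin-1. If it changes the lumens, pursue it in the human cells. If it matches vehicle while angiopoietin-1 works, set this preparation aside, without attributing the failure to species.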